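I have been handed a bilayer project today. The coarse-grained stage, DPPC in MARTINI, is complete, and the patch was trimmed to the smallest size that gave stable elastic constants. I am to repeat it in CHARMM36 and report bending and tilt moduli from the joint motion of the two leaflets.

Most people would keep the patch and simply run longer. But the leaflets decouple at qd ≈ 0.82 nm⁻¹ in CHARMM36, versus 1.1 in MARTINI, and time cannot replace the wavevectors I lose. I need at least four distinct nonzero magnitudes below 0.9qd. I will fit the leaflets' height cross-spectrum C(q), for box side L, to L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], freeing qd alongside both moduli. Approaching 5% means about 1,800 lipids and longer sampling too. That size is thinly tested, so I will recount using my fitted qd.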